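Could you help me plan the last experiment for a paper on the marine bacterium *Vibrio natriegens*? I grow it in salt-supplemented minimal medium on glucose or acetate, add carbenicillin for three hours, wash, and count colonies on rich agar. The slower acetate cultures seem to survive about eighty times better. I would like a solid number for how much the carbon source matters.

Recount in liquid first. Rich agar can miss most β-lactam survivors from fast cultures while recovering slow ones well, which would exaggerate your effect. That evidence comes from other species, so check yours.

Before and after treatment, wash the cells and make at least three tenfold series in each culture's own drug-free medium, out to sterile wells. Once no more wells turn turbid, read a most probable number table and divide after by before. Plate the same suspensions too. If the liquid-to-plate ratio differs between glucose and acetate, publish the liquid estimate.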